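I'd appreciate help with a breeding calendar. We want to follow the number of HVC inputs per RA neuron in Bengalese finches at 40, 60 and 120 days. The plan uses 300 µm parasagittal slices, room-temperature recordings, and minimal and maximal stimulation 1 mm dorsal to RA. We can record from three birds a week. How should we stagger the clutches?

Your calendar commits every bird to one section plane, and the measurement assumes that a millimeter of tract lies within it. Axons crossing a section obliquely are cut short, which lowers the maximal response and hence the apparent number of inputs. If their course shifts as the brain grows, the share lost shifts too, and you could draw a convincing developmental decline with no pruning behind it.

In zebra finches, straight parasagittal cuts appear to sacrifice HVC inputs that a tilt of about 26° retains, probably for this geometric reason. The nuclei being similarly distant from the midline is no protection. The evidence is limited, and for your species this is only a suspicion.

So put a pilot clutch or two at the front of the calendar, covering your youngest and oldest ages. Slice one hemisphere of each bird flat. Mount its partner by the medial face on a 26° ramp, dorsal side down. Prefer whichever plane yields the higher maximal current at a comparable single-fiber current, and leave a spare week for other angles, since the zebra finch value may not transfer. Time the main clutches to reach 40 days after the geometry is settled, then spread siblings across ages and interleave the ages wherever possible.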